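A protein chemist would naturally assume that bacteria killed by neat trifluoroacetic acid have been properly opened. I read that Staphylococcus aureus defies this: killing is complete and protein yield normal, yet far fewer peptides are identified than after bead-beating, possibly because the wall is incompletely disrupted. So a treatment can look thorough without reaching everything it should.

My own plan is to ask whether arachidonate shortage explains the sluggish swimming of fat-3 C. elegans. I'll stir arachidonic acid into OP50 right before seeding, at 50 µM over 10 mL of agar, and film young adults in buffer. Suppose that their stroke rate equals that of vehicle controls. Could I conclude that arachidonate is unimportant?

I too would be taking exposure as proof of access, when an enclosing layer can hold a reagent back and depress the readout. For the bacterial wall, read worm membranes, and for missing peptides, missing rescue. I could discard the right lipid.

So I couldn't draw that conclusion. Beads are no use when I need live swimmers, but there is a chemical option. Fed this way, 50 µM methyl arachidonate reduces dauers in daf-7;fat-3 worms while the free acid fails, presumably because it enters less readily. Whether swimming follows suit needs testing. I'll mix 5 µL of 100 mM methyl ester in ethanol into each plate's food, keep acid and vehicle groups, and titrate. I'll trust a negative only after finding arachidonate or its products restored in washed worms.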